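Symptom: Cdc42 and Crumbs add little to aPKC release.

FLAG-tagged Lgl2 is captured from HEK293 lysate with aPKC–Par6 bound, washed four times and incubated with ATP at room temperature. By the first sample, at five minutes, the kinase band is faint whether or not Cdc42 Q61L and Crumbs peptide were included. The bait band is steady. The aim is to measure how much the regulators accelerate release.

Likely cause: The washed kinase behaves as though its pocket is empty, letting ATP skip the slow ADP release that these regulators probably stimulate. Cooling alone will not fix this.

Remedy: Preload the beads with 10 µM ADP in buffer containing 10 mM MgCl2, trying 10–15 minutes. At 16 °C, add the regulators, then immediately 100 µM ATP, and sample through fifteen minutes. Occupancy is only inferred, so confirm that ATP alone now releases little while the regulators restore release. If the early drop persists, load longer or raise the ADP.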